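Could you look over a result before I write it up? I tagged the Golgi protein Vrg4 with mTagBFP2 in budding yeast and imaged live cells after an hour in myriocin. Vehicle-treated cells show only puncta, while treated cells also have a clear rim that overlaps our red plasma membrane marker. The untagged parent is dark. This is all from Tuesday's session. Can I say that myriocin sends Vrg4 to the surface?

Not yet. Many mTagBFP2 fusions in yeast give spurious plasma membrane signal that comes and goes between experiments, which can mimic a drug response. Your controls only exclude autofluorescence and establish where the rim lies.

Make Vrg4-GFP with the same promoter, linker, terminus and copy number. Image both strains together, with and without myriocin, on at least three separate days, scoring the fraction of rimmed cells each day. Claim movement only if the GFP rim also follows treatment reproducibly. If the rim is exclusively blue, report a probable tag artifact.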